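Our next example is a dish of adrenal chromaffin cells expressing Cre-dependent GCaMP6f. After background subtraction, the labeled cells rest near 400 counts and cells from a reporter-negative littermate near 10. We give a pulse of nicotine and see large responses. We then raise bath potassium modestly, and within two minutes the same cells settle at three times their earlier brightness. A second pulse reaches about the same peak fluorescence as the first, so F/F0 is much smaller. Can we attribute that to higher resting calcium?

Yes, that is the sensible reading. You would hesitate if the small ratios came from cells you could hardly see. In a weakly expressing cell, autofluorescence can dominate F0, and because it does not rise with the indicator, it compresses the ratio even when the calcium response is normal.

But look at where we started. Only about 10 of our 400 counts come from autofluorescence, and its share becomes smaller still when the baseline rises. These are also the same cells, two minutes apart, so they have had no time to triple their supply of indicator. The indicator they already contain has become brighter, just as you would expect when mild depolarization lets calcium in.

So we proceed in the ordinary way. Take F0 immediately before each pulse, calculate peak F/F0, and report the baseline shift beside it. Dividing the same peak by three times the baseline gives a third of the ratio. Bright cells with small ratios point toward elevated resting calcium, and that is our interpretation here.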